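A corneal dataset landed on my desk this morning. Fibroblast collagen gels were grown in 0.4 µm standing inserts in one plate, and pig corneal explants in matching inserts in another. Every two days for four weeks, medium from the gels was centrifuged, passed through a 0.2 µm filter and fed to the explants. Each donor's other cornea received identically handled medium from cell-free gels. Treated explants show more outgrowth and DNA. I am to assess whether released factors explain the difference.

Four weeks, fibroblasts and extra outgrowth make me ask whose cells we counted. When a fibroblast tissue shares a well with a recipient for weeks, its cells can reach the recipient's insert and pass for native growth. That observation is qualitative and other labs have had mixed results, so anyone using shared wells should check their own recipients for a source marker.

Here, though, the gels lived in another plate, and only spun, filtered medium was transferred. The fibroblasts had no route to the corneas. The extra cells belong to the explants, and I have no reason to request lineage testing.

I'll do the ordinary paired analysis. For each donor, I'll subtract the control value from the treated value, separately for outgrowth area and DNA. I'll plot those differences and report their means with 95% confidence intervals, counting donors as the replicates. If the increase holds up, I'll write that fibroblast-conditioned medium promotes outgrowth without contact between the tissues. Identifying which change in the medium is responsible would take further work.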